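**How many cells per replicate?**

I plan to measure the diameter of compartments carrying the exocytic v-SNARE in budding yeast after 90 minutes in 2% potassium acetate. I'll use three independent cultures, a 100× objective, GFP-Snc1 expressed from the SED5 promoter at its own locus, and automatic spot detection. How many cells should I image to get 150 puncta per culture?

**Best answer**

That depends on how many compartments your label reveals, and it follows just one member of a duplicated pair. Duplicates can behave differently in stressed cells, so sampling through one may give you only a rare, unrepresentative subset.

Under your conditions, over 95% of cells have no GFP-Snc1 foci. You could image thousands and end up measuring the exceptions, and tandem GFP won't rescue the signal.

Snc1 and Snc2 aren't interchangeable here. For reasons still unknown, GFP-Snc2 stays bright on the reorganised trans-Golgi network. Tag SNC2 at its own locus instead, with the same promoter and one N-terminal GFP. Identify the compartments by checking overlap with membrane-embedded Drs2-3×mCherry, as starvation can dislodge peripheral Golgi markers. Most cells should have one to three Drs2 foci, so pilot about 100 cells per culture, and set the final number from your yield of Snc2 puncta.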